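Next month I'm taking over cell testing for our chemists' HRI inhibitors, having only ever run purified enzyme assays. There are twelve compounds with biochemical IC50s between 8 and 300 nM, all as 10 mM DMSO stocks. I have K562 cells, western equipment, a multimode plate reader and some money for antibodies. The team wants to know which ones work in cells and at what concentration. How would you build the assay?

I'd activate HRI with a short arsenite treatment and measure inhibition of eIF2α Ser51 phosphorylation. Establish this by western, then move to a plate assay for the curves.

1. Buy antibodies to phospho-eIF2α, total eIF2α and ATF4. Keep the K562 cells below about 800,000 per ml, since crowding raises background phosphorylation.

2. Find your window with 10, 25, 50 and 100 µM sodium arsenite for 30 and 60 minutes. Choose the mildest condition giving a reproducible rise, ideally threefold or more.

3. Screen all twelve at 0.1, 1 and 10 µM, using 500,000 cells per well and adding compound an hour before arsenite. Hold DMSO at 0.1% and serum constant, with unstressed and arsenite-only controls on every gel.

4. Chill, pellet and lyse promptly in about 50 µl with protease and phosphatase inhibitors. Load 10–15 µg, block with BSA and normalise phospho to total eIF2α.

5. Give the actives eight to ten threefold dilutions from 10 µM, on three separate days. HTRF or AlphaLISA kits save considerable work if your reader supports them. Otherwise, stay with westerns and prioritise the best four.

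6. Confirm the leaders by blotting ATF4 after about four hours of 1 µM oligomycin, which activates HRI through mitochondrial stress. This is also your fallback if the phospho-eIF2α window is too small.

7. Check selectivity against 300 nM thapsigargin for PERK and 100 nM halofuginone for GCN2, as both responses should survive. Test compounds alone too, since some kinase inhibitors activate GCN2, and measure viability at 24 hours.

Report the cellular IC50, maximum inhibition and highest nontoxic concentration, and suggest a working dose near the IC90 if it remains selective. Tenfold or greater losses of potency are common because of millimolar ATP, serum binding and permeability, so your ranking may change. If a potent compound fails, repeat it briefly in low serum with matched controls, as recovery points to protein binding.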